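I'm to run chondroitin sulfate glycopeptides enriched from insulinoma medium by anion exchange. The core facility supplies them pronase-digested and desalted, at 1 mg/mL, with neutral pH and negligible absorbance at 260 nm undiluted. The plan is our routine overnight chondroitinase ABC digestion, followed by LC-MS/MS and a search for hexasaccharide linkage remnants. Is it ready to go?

An enriched biological fraction is going into an enzyme reaction, and such fractions can bring inhibitors with them. Blood plasma does, since its small solutes reduce cleavage by the protease Alcalase.

For chondroitinase, that problem requires an appreciable load of nucleic acid, which can accompany the chains through anion exchange and leave them trimmed only to octasaccharides. A hexasaccharide search would then miss them. But DNA and RNA both absorb strongly at 260 nm, and this stock barely absorbs even undiluted. It holds very little of either, so I expect mainly hexasaccharides.

The plan can run as written. I'll digest overnight and search for 993.2809 Da on serine, with the usual sulfate and sialic acid variants.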